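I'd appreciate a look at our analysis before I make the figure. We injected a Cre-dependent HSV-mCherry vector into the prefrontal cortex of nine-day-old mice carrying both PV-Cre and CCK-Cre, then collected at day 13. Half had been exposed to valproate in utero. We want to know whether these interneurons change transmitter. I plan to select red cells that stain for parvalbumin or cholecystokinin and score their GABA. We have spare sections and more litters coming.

That figure could show almost no transmitter change even if a large share of the neurons had switched. Cells that recently lost their marker can still contain Cre and turn on mCherry, and your selection would remove them. I would proceed as follows.

1. Find out which cells contained Cre when you injected. This matters most. Collect exposed and control pups from the new litters at day 9, and stain for Cre protein with both marker proteins, then separately with both transcripts. For each pup, calculate Cre-positive cells lacking both markers divided by all Cre-positive cells. A rise after valproate, with a stable Cre total, indicates that affected cells were accessible.

2. Use the controls to establish specificity, meaning the fraction of Cre-positive cells expressing either marker. Parvalbumin is only emerging at this age, so repeat at days 10 to 13. Including exposed pups will also map your injection window.

3. Keep the HSV vector. It labels within about three days, while AAV would peak too late for your schedule.

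4. Count every red cell, and only then classify it by marker, GABA and VGLUT1. Describe this population as transduced cells with sufficient Cre between days 9 and 13. Your final stain cannot date an individual cell's marker loss.

5. Measure leak by injecting Cre-negative animals. Assess cell death with apoptosis staining and total neuron counts.

6. Check that the numbers agree. Subtract the control count of red, marker-negative cells from the exposed count, and divide by labeling efficiency, which you can estimate as the fraction of Cre-positive cells that are red. Compare the result with the fall in marker-positive cells in the same region. A smaller value suggests that some affected neurons escaped labeling.

Evidence for Cre retention is sparse and neonatal, and its mechanism and duration are unknown. Should your affected cells prove to lack Cre, move the injection earlier or cross in a permanent lineage label.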